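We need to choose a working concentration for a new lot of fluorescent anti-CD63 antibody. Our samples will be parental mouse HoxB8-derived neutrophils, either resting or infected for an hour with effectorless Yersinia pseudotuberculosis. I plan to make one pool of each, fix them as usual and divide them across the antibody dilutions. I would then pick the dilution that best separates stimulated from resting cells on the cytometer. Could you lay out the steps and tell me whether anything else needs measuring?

Extra measurements matter when surface CD63 is used to compare granule release between treatments or genotypes. YopH, for example, leaves substantial CD63 staining while blocking myeloperoxidase release, with the reservation that the two were assayed apart and at different doses. Some signaling knockouts also lower resting CD63. Such comparisons call for cargo measurements from the stained wells and a baseline for each condition.

Your tubes come from the same two fixed pools and differ only in antibody concentration. Whatever the cells released, it is identical across the dilution series, so a cargo assay cannot help you choose. An ordinary titration is right.

1. Prepare and fix both pools by your standard procedure, without permeabilizing them. Mix each well before dividing it.
2. Dispense equal cell numbers into equal volumes, matching what you will use routinely, and block Fc receptors.
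3. Make six to eight twofold antibody dilutions, starting at about twice the supplier's suggested concentration. Stain one resting and one stimulated aliquot with each, and keep an unstained aliquot of both.
4. Hold staining time, temperature and washes constant. If you have some of the old lot, include it at its usual concentration.
5. Acquire every tube with the same detector settings and single-cell gate, checking that the brightest sample stays on scale.
6. For each dilution, subtract the resting median from the stimulated median and divide by twice the robust standard deviation of the resting cells. Plot this separation against concentration.

Too little antibody leaves the stimulated cells dim, while too much raises background and can erode the separation. Choose the lowest concentration that sits securely on the plateau of best separation, record it with the lot number, and use it for that lot.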